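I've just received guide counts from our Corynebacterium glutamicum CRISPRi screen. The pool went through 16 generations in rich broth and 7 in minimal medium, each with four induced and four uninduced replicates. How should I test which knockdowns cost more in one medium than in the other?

Plot broth against minimal-medium log2 fold changes. Unless the trend is straight with slope 16/7, dividing by generations can manufacture hits. Instead, calculate doublings, n = m + log2((x + 0.5)/b), from generations (m) and induced (x) and mean uninduced (b) counts per million. Apply cyclic LOESS across all eight induced samples, giving n*. Convert back with b × 2^(n* − m), restore read totals and round. Test DESeq2's condition-by-exposure interaction, coding exposure as induced/uninduced if the replotted slope approaches one, or generations if it matches 16/7. Validation is limited, so confirm hits individually.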